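Does finding little of something mean that little was delivered? Damaged mitochondria release cytochrome c into the cytosol. Yet brain immune cells exposed to amyloid beta probably export it again in vesicles, so a line that releases more can contain less. Any pool with an exit can conceal a substantial input.

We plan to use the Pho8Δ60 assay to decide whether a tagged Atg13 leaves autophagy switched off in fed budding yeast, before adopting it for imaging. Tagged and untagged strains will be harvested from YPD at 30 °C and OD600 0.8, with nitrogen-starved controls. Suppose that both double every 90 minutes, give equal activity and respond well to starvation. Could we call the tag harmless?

This plan also judges delivery from the size of a pool, and a pool that is steadily drained stays small. Activated Pho8Δ60 corresponds to cytochrome c, and growth to export. Here, however, there is nothing to recover from the medium, because the enzyme is shared among daughter cells. A tag that switches autophagy on could pass as neutral.

The result would be inconclusive. Yeast with constitutive autophagy can match wild type in YPD, probably because division dilutes the enzyme. Equal growth rates still shrink the difference against background, and starved controls barely divide, so they cannot demonstrate sensitivity during growth. Before accepting the tag:

1. Dilute three log-phase cultures per strain to OD600 0.3, preferably using synthetic medium, then sample and split them.
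2. Arrest one portion with fresh 200 mM hydroxyurea, and keep the other growing.
3. Measure protein-normalized activity at four and eight hours. A rise confined to the tagged strain indicates induction.
4. Confirm that arrested wild type stays at baseline and that Sch9 remains phosphorylated, showing that TORC1 is still active.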